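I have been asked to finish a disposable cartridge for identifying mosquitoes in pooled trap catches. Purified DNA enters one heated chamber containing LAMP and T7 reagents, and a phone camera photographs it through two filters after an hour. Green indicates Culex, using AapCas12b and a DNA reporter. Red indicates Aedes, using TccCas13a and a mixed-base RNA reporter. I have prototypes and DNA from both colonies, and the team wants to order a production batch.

Each red pixel records cut RNA reporter, whichever enzyme did the cutting. Our chamber is effectively one tube, and AapCas12b activated by Culex can cleave mixed-base RNA. We could therefore photograph an Aedes result from a catch containing none, while template-free cartridges stayed dark.

Findings on this interference disagree, so before ordering I will load prototypes with abundant Culex DNA only and compare their red intensity with blanks. If they match, the chemistry can stay. If red rises, I will omit Cas13a to confirm that Cas12b is responsible.

In that event, TccCas13a is limited to internal control duty. Aedes moves to HheCas13a with poly(U), which AapCas12b spares, provided primer and guide screening gives a one-chamber signal that our camera can see. I would start with 80 nM of each enzyme–guide complex, 4 µM poly(T) reporter and 1 µM poly(U), held at 56 °C for an hour.

Then I will image neither target, each alone and both, requiring baseline red from Culex alone. Finding one Aedes among many Culex will need its own validation.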